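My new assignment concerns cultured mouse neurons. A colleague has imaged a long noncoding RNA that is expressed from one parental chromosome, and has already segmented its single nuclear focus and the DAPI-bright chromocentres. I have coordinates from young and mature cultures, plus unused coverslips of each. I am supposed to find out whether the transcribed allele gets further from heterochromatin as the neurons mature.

RNA can pile up in one compact spot at a distance from the gene that made it. That means a shift in these coordinates could reflect a change in where RNA collects, even if the allele stays put. However good the segmentation is, I currently have RNA positions and no allele positions.

How worried should I be? The evidence I know concerns just one transcript in one tissue, and other noncoding RNAs do stay near their genes. Still, a bad tag can be wrong in most nuclei, so the best use of those coverslips is to see RNA and locus together at both ages.

I'll keep the cells three-dimensionally intact and undenatured for the biotinylated probe against the RNA. Tyramide development will leave a signal that withstands the next stage, when I briefly permeabilize again, denature, and apply a DNA probe in a different colour. One coverslip gets RNase, and another gets a probe for a transcript known to remain at its locus.

From the confocal stacks I'll take nuclei with two visible alleles. For every focus I need the centre-to-centre distance to the closer one, d = √(Δx² + Δy² + Δz²), in micrometres. With 0.3 µm sections, three steps put my cutoff at about 1 µm, which the control transcript must satisfy.

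I'll show the whole distribution and the fraction at a locus. Cells with several foci get their own tally. A focus on each allele would suggest biallelic expression, whereas strings of beads or remote extras would suggest released RNA.

If foci reliably sit beside a locus, I'll measure from that DNA spot to the nearest chromocentre. If many don't, I can't rescue them by picking the closer allele, since it needn't be the source. I would then look for a tightly linked gene with independently established imprinting in these neurons, and validate its transcript as a replacement.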